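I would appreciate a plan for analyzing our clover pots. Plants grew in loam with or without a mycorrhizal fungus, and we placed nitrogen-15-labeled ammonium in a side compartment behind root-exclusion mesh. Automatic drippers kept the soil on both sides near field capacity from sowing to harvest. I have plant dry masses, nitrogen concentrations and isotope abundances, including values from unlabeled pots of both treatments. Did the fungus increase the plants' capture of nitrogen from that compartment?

The important detail is that both sides stayed near field capacity. When loam dries, it can lose hydraulic contact with mesh, probably through shrinkage. Controls are then cut off from water they would otherwise receive, which can exaggerate the apparent fungal benefit and calls for fungus-free calibration with and without mesh. Your loam never went through that drying, so go ahead with the usual treatment comparison.

First, subtract the matching unlabeled plants' atom percent nitrogen-15 from each labeled sample's value. Divide by 100 and multiply by the sample's total nitrogen, in moles, to obtain excess nitrogen-15. Sum the harvested tissues for each pot and divide by the excess nitrogen-15 applied to obtain fractional recovery.

Next, subtract mean control recovery from mean inoculated recovery, and calculate a confidence interval using pots as replicates. The controls account for label that arrives by diffusion and mass flow without a fungus.

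Finally, verify colonization and report plant masses alongside recovery. A clearly positive difference means that inoculation increased nitrogen capture from the compartment under these moist conditions.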